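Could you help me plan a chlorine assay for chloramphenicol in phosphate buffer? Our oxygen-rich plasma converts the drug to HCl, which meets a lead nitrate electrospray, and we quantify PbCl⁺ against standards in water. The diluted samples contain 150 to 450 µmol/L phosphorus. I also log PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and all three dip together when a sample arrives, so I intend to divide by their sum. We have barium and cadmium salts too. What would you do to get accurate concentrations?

Leave out that division, because it will make your concentrations too high. Phosphoric acid converts your reagent ions into PbH₂PO₄⁺, which probably still reacts with HCl to give PbCl⁺. Expect the chlorine signal to lose only about a third as much as the reagent ions do, even when all three dip equally.

First, check your choice of metal against tables of aqueous formation constants, which are a useful guide to gas-phase selectivity. You want a multiply charged metal whose first chloride log K exceeds both 1 and its nitrate value. Look up nitrite as well, since the plasma makes HNO₂, and reject strongly hydrolyzing metals, which give few reagent ions. Lead and cadmium are reasonable candidates, whereas barium is unselective.

Second, measure each candidate's calibration slope. Divide it by the total reagent ion intensity, hydrates included, to get reactivity, and compare both figures. Lead will probably be the most sensitive.

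Third, inject one chloramphenicol concentration with 0, 100, 200, 300 and 450 µmol/L phosphorus. At each level, calculate S, the chlorine response relative to the clean standard, and f, the fraction of the original reagent ions left. Scan widely for PbH₂PO₄⁺ and other new lead ions.

Fourth, fit S ≈ f + α(1 − f) if you need values between levels. Here α is the apparent relative reactivity of the converted ions, and it may be near 0.7. The formula is an unvalidated approximation, so refit it whenever the setup or matrix changes.

Finally, divide each blank-subtracted result by the S for its phosphorus level, and confirm that spikes added to real samples are recovered. Watch the blanks, since chloride in the lead salt can worsen your detection limit.

The evidence is limited to model compounds in one laboratory, with phosphorus up to about 500 µmol/L, so let your own recoveries decide whether the correction holds.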